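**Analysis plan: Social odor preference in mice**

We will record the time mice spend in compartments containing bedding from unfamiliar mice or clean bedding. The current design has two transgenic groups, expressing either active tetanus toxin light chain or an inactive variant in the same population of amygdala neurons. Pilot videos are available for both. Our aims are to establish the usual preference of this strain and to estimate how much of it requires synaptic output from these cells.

The natural first analysis would treat the inactive-variant mice as normal and compare the silenced mice with them. However, inactive toxin can itself weaken behavior in flies, giving intermediate responses. Whether it does so in these mouse neurons is uncertain, so we will measure its effect.

**Baseline.** We will add littermates expressing neither protein and test all groups concurrently. Their mean, B, will be our estimate of usual preference. Driver-only mice will provide a check on driver effects.

**Outcome.** Each mouse will contribute one score, calculated as (time with social bedding − time with clean bedding)/total time.

**Contrasts.** With I and T denoting the inactive and active means, we will calculate Tukey intervals for the overall deficit (B − T), the loss without cleavage (B − I), and the further loss from synaptic block (I − T). The last interpretation assumes comparable expression.

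**Reporting.** If B > I > T, we will describe I as intermediate and the deficit as possibly partly nonspecific. A nonsignificant B − I alone will not establish equivalence. Pilot scores from inactive-variant mice will be labeled possible underestimates of usual preference.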